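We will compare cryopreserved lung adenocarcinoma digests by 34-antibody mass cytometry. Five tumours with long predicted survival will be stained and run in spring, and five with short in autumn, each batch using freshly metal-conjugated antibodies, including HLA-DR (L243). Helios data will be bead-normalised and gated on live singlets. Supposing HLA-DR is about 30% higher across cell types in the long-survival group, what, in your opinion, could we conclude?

Let's draw two boxes: long survival with the spring conjugate, and short survival with the autumn conjugate. Anything that changes staining between seasons lands exactly on our biological comparison, so we need to know whether it could reach 1.3-fold.

Our signal is bound antibody times metal atoms per antibody times detection efficiency. Beads largely correct the last term, but they never experience conjugation or staining. If one preparation carries roughly 130 atoms per antibody and the other 100, we have the whole effect. Differences of tens of percent in loading or retained activity are plausible, and saturating the antigen would not remove a loading difference.

Next we ask whether antibody could run short. Roughly, 0.5 µg supplies two trillion molecules. Three million cells averaging 100,000 to a million HLA-DR molecules offer 0.3 to 3 trillion sites. Supply and demand could therefore be comparable in macrophage-rich or B-cell-rich digests, making intensity sensitive to cell number and antibody recovery after conjugation. Nonspecific binding is a weaker explanation: a few extra counts could raise dim cells by 30%, but hardly cells giving hundreds.

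Now we look at the pattern. A similar percentage increase across cell types is just what a brighter reagent produces. Shared interferon-γ exposure could also raise HLA-DR broadly, although we would expect uneven responses. Five tumours per group cannot separate these explanations, because each group shares one conjugate, and the other 33 antibodies cannot calibrate it.

We could conclude only that HLA-DR staining was higher in the spring batch, with no established link to prognosis. We should keep the digests frozen and run all ten barcoded together with one titrated cocktail. If two runs are unavoidable, we mix both groups in each, freeze aliquots of one cocktail and include a shared reference sample. Even a surviving difference would concern predicted, rather than observed, survival.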